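A fly geneticist would naturally assume that an ovary region with no Vasa staining has no germ cells. But one standard antibody recognises Vasa from only one parent of a melanogaster–simulans hybrid, and early germ cells can display just the other version. Whenever a detector knows one form of its target, another form can pass for nothing at all.

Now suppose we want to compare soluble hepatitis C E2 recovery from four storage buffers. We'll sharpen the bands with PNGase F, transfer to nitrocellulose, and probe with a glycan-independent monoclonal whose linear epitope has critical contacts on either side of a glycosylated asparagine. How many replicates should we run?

Notice that we alter the target before showing it to a very selective reagent, which may not recognise the new version. The fly's second version is inherited; ours is manufactured, because PNGase F turns glycosylated asparagine into aspartate. Every buffer could seem to have lost its protein, however often we repeated the blot.

PNGase F can abolish detection of an epitope spanning a glycosylation site, even when neither sugar nor asparagine is a critical contact. The new charge is probably responsible, though the evidence is one antibody. So postpone choosing a replicate number. First run untreated, PNGase F and EndoH samples; EndoH preserves the asparagine and may preserve binding. Stain for total protein, including an enzyme-only lane, and probe a duplicate for an epitope far from any glycan. Replicate only a preparation that your antibody demonstrably sees.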